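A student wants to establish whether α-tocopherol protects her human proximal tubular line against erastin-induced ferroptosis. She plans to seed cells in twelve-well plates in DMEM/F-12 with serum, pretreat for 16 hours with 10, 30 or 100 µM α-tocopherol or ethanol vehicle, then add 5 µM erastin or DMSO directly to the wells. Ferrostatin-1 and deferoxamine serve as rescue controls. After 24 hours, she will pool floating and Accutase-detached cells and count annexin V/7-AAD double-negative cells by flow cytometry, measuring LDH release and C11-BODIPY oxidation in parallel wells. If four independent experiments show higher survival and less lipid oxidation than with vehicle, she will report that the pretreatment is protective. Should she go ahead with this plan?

The first thing to consider is what the cells are exposed to. Because erastin goes directly into the wells, α-tocopherol remains present throughout the challenge. That would matter if she were claiming that protection persists after washout, but she is only asking whether this regimen protects. Tocopherol works by trapping lipid peroxyl radicals in membranes, and there is no obvious route by which it would inactivate erastin in the medium at these concentrations.

The medium could affect sensitivity, since serum supplies some tocopherol and selenium, and cystine availability and cell density influence the response to erastin. However, these conditions are shared across groups, and 5 µM for 24 hours is a reasonable challenge. Inadequate killing would be evident against the DMSO wells and would not masquerade as protection. Rescue by both ferrostatin-1 and deferoxamine would support death that depends on lipid peroxidation and iron.

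Annexin V cannot distinguish ferroptosis from apoptosis, but she is using it only to help identify intact survivors. Pooling floating and attached cells avoids selectively discarding the dead ones, and Accutase is fairly gentle. Some ferroptotic cells may disintegrate and be lost as debris, inflating the apparent viable fraction, but this would tend to understate protection. LDH release also provides a check that does not depend on harvesting.

Finally, tocopherol can suppress C11-BODIPY oxidation by intercepting the radicals that would oxidise the probe. That is the same chemistry expected to protect the membrane, and the survival measurements independently test whether the cells benefit.

I am fairly confident that none of these risks undermines the comparison, so she should go ahead as planned. If the rescue controls behave as expected, higher survival with less lipid oxidation would support reporting that the pretreatment protects this line under the conditions tested.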